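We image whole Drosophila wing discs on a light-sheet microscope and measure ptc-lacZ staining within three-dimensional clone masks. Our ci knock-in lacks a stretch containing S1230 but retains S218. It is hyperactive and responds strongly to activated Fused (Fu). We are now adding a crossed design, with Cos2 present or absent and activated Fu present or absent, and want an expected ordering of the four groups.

First list the Fu sites lost and retained, checking S218, S286/T294, S1230 and S1382. Because S1230 is lost, predict that Fu raises activity with Cos2 but lowers it, or leaves it unchanged, without Cos2.

The reasoning starts with what sets each voxel's brightness. Removing Cos2 blocks Ci processing, which raises the baseline. Fu can roughly double that baseline if Ci has all its sites. An incomplete set probably needs help from Cos2, so retaining S218 is no guarantee. The deletion can relieve inhibition while also removing activating sites, which is why hyperactivity does not predict the response.

Define activity A as mean clone intensity divided by mean anterior-posterior border intensity in wild-type discs from the same experiment. Using smo clones throughout, calculate D = A(with Fu) − A(without Fu) in each Cos2 background, and test it two-sided. Dose-matched wild-type Ci must give a positive D without Cos2. Stain full-length Ci to check abundance.

The inhibition is unexplained and the evidence is limited, so confirm the attribution with a point mutant.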